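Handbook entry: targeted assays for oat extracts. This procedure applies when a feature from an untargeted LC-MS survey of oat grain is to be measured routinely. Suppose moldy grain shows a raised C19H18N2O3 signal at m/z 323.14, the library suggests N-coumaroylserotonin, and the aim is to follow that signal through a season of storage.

1. Acquire MS/MS of 323.14 with and without spiked N-coumaroylserotonin. In lager from barley heavily inoculated with Fusarium culmorum, a similar-looking feature is a different compound. Oats need their own check.
2. Compare retention and acyl ions, because formula cannot separate isomers. The beer compound elutes apart and gives 131.05, so the standard's 147.04 transition could miss it.
3. If yours differs likewise, drop the name and try 323.1 → 131.05, testing its unproven sensitivity and selectivity on moldy and sound grain first.
4. If retention and diagnostic fragments match, use the standard's transitions.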